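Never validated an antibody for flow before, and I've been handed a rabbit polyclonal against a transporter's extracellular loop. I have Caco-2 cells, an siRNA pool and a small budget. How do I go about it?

The key test is whether staining of live cells falls when you knock the transporter down. First check that Caco-2 cells express it before differentiation, since some transporters need two to three weeks at confluence.

Reverse transfect subconfluent cells with 10 to 25 nM siRNA, alongside a non-targeting pool. Check knockdown by qPCR at 48 hours, aiming for at least 70%, and stain at 72 to 96 hours. Detach with Accutase or EDTA, as trypsin can cut the loop, and filter out clumps.

Titrate beforehand on untreated cells, trying about 0.5 to 20 µg/mL on 200,000 cells for 30 to 45 minutes on ice. Wash twice, add a fluorescent anti-rabbit secondary, and gate on single cells with a viability dye. Include unstained, secondary-only and concentration-matched rabbit IgG controls, then choose the concentration with the best separation.

A clear drop in background-subtracted median fluorescence across three transfections is good evidence of specificity. Knockdown usually leaves some protein on the surface, so the remaining staining may be partly specific too. If you need to know how much is off-target, try to borrow a knockout line. If RNA falls but staining doesn't, allow longer for protein turnover before blaming the antibody. If knockdown or expression is poor, overexpress a tagged transporter in HEK293T cells and compare with empty vector.

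Skip peptide blocking, which cannot exclude cross-reactivity. Antibodies raised against peptides often miss the folded protein, so if confirmed surface overexpression gives no signal, change antibody.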